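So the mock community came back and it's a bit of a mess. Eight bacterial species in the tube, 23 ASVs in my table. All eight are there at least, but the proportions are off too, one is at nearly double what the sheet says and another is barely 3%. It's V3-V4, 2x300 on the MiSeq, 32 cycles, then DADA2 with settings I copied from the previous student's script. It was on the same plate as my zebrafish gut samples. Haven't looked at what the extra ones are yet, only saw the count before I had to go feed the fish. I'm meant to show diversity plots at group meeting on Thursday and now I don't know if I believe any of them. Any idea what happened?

Probably nothing fatal. Twofold skews are ordinary extraction, primer and copy-number bias. BLAST the extras against the mock's references and check their abundances.

1. Near-identical, abundant variants are probably different 16S copies within one species, and harmless.
2. Variants differing at the ends suggest untrimmed primers, my first suspect in an inherited script. Run cutadapt, then truncate around 270 and 210, checking that reads merge.
3. Two-parent hybrids are chimeras, encouraged by 32 cycles. Check that removeBimeraDenovo ran, and try 25 to 28 cycles next time.
4. Unrelated taxa suggest cross-contamination if abundant in your fish, or reagents if in the blanks. Their abundance guides your filtering threshold.

For Thursday, show genus-level Shannon and Bray-Curtis plots alongside the mock, and hold back richness. Compare against the sheet's 16S percentages, rather than its DNA percentages.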